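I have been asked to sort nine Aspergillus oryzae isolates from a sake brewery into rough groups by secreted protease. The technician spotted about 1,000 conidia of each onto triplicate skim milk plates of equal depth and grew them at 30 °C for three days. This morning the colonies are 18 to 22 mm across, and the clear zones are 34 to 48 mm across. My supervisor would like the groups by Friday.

I should measure these plates today. Immediate scoring misleads when mycelium spreads over the agar as fast as it clears. In that case I would follow growth with seven days at 4 °C, stopping the colony while its enzymes kept working. Here, though, every zone reaches at least 6 mm past its colony, so that week is unnecessary. I will record colony diameter C, clearing diameter H and halo width, (H − C)/2, then group the isolates by mean width. Any difference we intend to act on gets a supernatant assay.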